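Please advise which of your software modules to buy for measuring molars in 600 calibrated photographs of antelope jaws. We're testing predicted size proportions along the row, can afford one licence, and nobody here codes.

Choose the most basic module that offers calibrated 2D lengths, polygon areas and spreadsheet export. I don't have the product list, so I can't give you its name, but you do not need 3D, shape analysis or automatic segmentation. You may not need a licence at all, because the free program Fiji does this through menus and lets several people work at once.

Before buying, ask for a trial and measure the same 20 photographs in both programs. Pay only if the module saves real time by stepping through folders, labelling each tooth and keeping editable outlines linked to specimen numbers. Check that export is included and that it needs no separate base licence. Automatic outlining is worthwhile only if it succeeds on your own stained, worn and touching teeth, since corrections can take longer than tracing.

For each molar, record length and width at consistently defined positions, and use their product to estimate crown area. At three to five minutes per jaw, expect 30 to 50 hours. Traced outlines capture area better but take longer, so try them on about 30 jaws to see whether they change the proportions. In Fiji, use Set Scale whenever the magnification changes, and save your lines in the ROI Manager so that you can check them later. If you eventually want shape as well, tpsDig and MorphoJ are free and need no coding.

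A spreadsheet will handle the analysis. If your prediction is the inhibitory cascade, compare each lower jaw's M3/M1 with 2 × M2/M1 − 1, and summarise the differences by species with confidence intervals. Run and report this separately for length and area, since neither is established as better. They may agree in your antelopes, but if width changes differently from length along the row, M3 can exceed the prediction by one and fall short by the other. The free program PAST provides regressions through menus.

Wear is likely to matter more than software, because antelope molars change dimensions as they wear and M1 wears first. Score wear as you go, exclude incompletely erupted M3s and very worn rows, and have everyone measure the same 20 jaws before dividing up the work.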